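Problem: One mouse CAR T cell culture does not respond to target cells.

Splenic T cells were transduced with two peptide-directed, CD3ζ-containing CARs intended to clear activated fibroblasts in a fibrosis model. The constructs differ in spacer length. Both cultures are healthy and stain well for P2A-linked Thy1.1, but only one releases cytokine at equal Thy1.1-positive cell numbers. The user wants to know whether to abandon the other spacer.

Possible cause: The silent culture may make Thy1.1 without accumulating CAR. Matching reporter counts cannot reveal or correct this. The frequency of this fault is not established.

Test: When no validated receptor stain exists, immunoblot reduced lysates from about five million cells per culture, including matched untransduced cells. Load equal protein, include a loading control, and use an antibody that recognizes the intracellular part of both mouse CD3ζ and the CD3ζ in your CAR. Then act on the band pattern.

- If the endogenous band near 16 kDa is missing, troubleshoot the lysate or blot first.
- If that band is present but the heavier CAR band is weak or absent, expression has failed. Do not raise the cell dose. Sequence the construct and test it without Thy1.1, then compare spacers in a shared, verified format.
- If a band runs far above the predicted CAR mass, suspect an uncleaved CAR-Thy1.1 fusion.
- If CAR signals are similar after dividing by loading control and Thy1.1-positive fraction, a spacer effect is plausible, though surface display remains untested.

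Prevention: Blot every final construct around day five, before matching cell numbers.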